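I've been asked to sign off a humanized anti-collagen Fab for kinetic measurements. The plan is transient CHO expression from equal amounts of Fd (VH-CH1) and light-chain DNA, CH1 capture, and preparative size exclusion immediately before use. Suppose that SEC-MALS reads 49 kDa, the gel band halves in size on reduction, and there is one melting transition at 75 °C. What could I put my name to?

Most people would ask about aggregates, but the fresh sizing step deals with those.

What bothers me is that I'd be inferring which subunits are present from their combined weight, when swapping one for the other barely changes it. Whatever a measurement can't separate gets booked as the thing we ordered. Small-RNA counts suffer this way when viral fragments of the right length are tallied as interfering RNAs.

My uninvited molecule would be Fd–Fd. It carries CH1, weighs about 50 kDa and falls into halves on reduction. If it doesn't bind collagen, I'd overstate the active concentration and so underestimate the association rate constant.

Shouldn't the chaperone BiP keep it inside the cell? Usually, yes, but some humanized heavy chains are secreted as stable, disulfide-linked homodimers even with light chain co-transfected. Fd dimers can also melt at Fab-like temperatures, so none of these results would show that Fab is the majority.

Before signing, I'll calculate all three dimer masses, allowing for modifications and 2 Da lost per disulfide, and search for them by non-reduced intact LC-MS. If Fd–Fd is there, I'll try a fivefold excess of light-chain plasmid. Support for that ratio is thin and comes from IgG, so I'll repeat both mass and binding on the new batch.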